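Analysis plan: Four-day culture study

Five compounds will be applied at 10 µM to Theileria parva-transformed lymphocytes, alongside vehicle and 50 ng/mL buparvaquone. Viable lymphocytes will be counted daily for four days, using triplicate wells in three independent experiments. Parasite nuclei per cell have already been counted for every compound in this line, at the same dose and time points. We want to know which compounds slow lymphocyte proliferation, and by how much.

Use the viable lymphocyte growth rate, relative to vehicle, as the primary outcome. Growth curves cause trouble when they stand in for parasite survival, since a culture can expand normally despite a large fall in Theileria load. In this study the load has already been measured under matching conditions, and the question is proliferation itself. A standard growth analysis therefore applies, with no further imaging.

1. Check each experiment before comparing treatments. Vehicle cultures must grow exponentially, and buparvaquone must suppress their growth. Repeat any run that fails either check.
2. Choose the fitting window from the vehicle curves and apply it to all treatments. Leave out days after vehicle cultures plateau, because slower cultures would then appear to catch up.
3. Fit the natural logarithm of viable cell density against time for each well. The slope is the net growth rate, k. Where k is positive, doubling time is ln(2) / k. If a curve clearly bends, also report its daily rates.
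4. Average the three wells within each experiment. The independent experiment is the unit of replication.
5. Calculate growth inhibition as 1 − (treated k / vehicle k) within each experiment. Report the mean and its 95% confidence interval. Values above one indicate net cell loss.
6. Compare growth rates with vehicle by analysis of variance, with experiment as a block and Dunnett's adjustment for the five comparisons.
7. Describe growth as essentially unchanged only if the whole interval lies within a margin fixed beforehand, here 15% on either side of vehicle. An interval that includes both zero and larger effects is inconclusive.

The report will show all curves and place each growth estimate beside the existing parasite count. A compound meeting the criterion in step 7 will be recorded as having no appreciable effect on lymphocyte proliferation at 10 µM over four days.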